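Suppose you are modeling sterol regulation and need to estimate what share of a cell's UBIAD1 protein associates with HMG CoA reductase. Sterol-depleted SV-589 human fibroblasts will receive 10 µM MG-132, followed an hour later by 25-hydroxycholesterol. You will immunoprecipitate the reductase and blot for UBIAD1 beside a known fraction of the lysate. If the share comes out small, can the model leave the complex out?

A quick calculation would understate the share and could cost the model a real interaction. In sterol-treated SV-589 cells, the proteasome inhibitor MG-132 lowers the UBIAD1 recovered with reductase, although it preserves reductase and brings down more of another partner, Insig-1.

Follow the signal into the estimate. Let P be the UBIAD1 band in the whole precipitate, G its counterpart with control IgG, and L the band from a fraction f of the lysate, all within the linear range. Total UBIAD1 is L/f, so:

Recovered share = f × (P − G)/L.

Any loss from P − G passes straight into the result. Correcting for the efficiency of reductase capture cannot undo it, because reductase recovery stays good while UBIAD1 recovery falls.

The correction therefore belongs in the culture dish. Leave out MG-132 and harvest after 45 minutes of sterol, when binding has begun and some reductase remains. Accept the fainter reductase band. Since complexes can also separate during washing, treat the new share as a lower bound, and keep the complex in the model.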